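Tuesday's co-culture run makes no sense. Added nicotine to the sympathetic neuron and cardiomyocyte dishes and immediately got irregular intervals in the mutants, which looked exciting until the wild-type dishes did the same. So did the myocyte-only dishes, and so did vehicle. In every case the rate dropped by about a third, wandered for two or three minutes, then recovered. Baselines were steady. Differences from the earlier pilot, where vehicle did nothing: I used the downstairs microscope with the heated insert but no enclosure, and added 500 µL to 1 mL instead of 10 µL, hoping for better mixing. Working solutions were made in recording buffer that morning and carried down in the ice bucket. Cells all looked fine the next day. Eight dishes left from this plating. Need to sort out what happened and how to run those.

You almost certainly cold-shocked them. Adding 500 µL at about 4°C to 1 mL at 37°C gives roughly 26°C, enough to slow and unsettle beating until the insert rewarms the dish. The surge of liquid may have contributed. Tuesday's run therefore tells you nothing about nicotine or genotype.

Before using the eight, give one of Tuesday's dishes 10 µL of warm vehicle, then 500 µL warm, then 500 µL cold, restoring the volume and baseline each time. If only cold disturbs it, you have your answer. If the large warm addition does too, flow also matters.

For the remaining dishes:

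- Return to 10 µL into 1 mL, remaking the nicotine at 100 times final concentration and warming the aliquots to 37°C.
- Use the pilot microscope if possible. Otherwise, probe a dummy dish for temperature and keep lids on between additions.
- Equilibrate for ten minutes, then record three minutes each of baseline, vehicle and nicotine, pipetting gently away from the field. Analyse the first 30 seconds after each addition separately, since the neuronal response can be brief.
- If your cultures include cholinergic neurons, keep 100 nM atropine present throughout, because nicotine excites those too.
- Give nicotine once per dish, because the receptors desensitise.
- Alternate genotypes, ideally with three co-cultures and one myocyte-only dish of each.

If even the small warm addition disturbs the practice dish, hold the eight and switch to gentle, heated perfusion. To settle the mixing question, try 10 µL of dye in a cell-free dish.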